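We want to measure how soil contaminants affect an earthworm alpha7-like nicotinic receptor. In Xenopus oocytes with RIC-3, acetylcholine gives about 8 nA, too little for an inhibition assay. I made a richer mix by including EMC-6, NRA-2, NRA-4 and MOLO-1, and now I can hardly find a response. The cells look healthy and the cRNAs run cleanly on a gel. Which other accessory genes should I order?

Results like yours can arise when several overexpressed helpers disrupt receptor assembly, or when their RNAs compete with the receptor's for translation. Either way, a mixture can lose current while containing a protein that would have raised it, so you may already own what you need.

Take the mix apart. Alongside receptor plus RIC-3 and a reliable control receptor, run three groups that each receive one extra protein: NRA-2, NRA-4 or EMC-6. Deliver 12.5 ng per cRNA in 50 nL. On day three, challenge 12 to 15 cells from each with 100 µM acetylcholine. Verify the leader in fresh oocytes, then build on it one protein at a time, rejecting any combination that fails to surpass it. Move to pairs if no individual helps.

To check for overload, top up the baseline with unrelated cRNA to the rich mix's total. If its current survives, interference is more likely. Support for this approach is slim and comes from nematodes, so let your own recordings decide the ranking.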